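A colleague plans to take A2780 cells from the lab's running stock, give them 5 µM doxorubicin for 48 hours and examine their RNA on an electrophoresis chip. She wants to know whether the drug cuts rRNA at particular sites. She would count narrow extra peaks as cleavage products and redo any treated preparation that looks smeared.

This plan could keep an artefact and throw away the drug's effect. Doxorubicin produces diffuse rRNA fragments in clean A2780 cells, and a few narrow peaks when the cells carry Mycoplasma. She should keep smeared preparations whose untreated controls are intact, and test the source culture by Mycoplasma PCR with positive and negative controls. A positive result means starting again with never-infected cells, or antibiotic-cured cells that retest negative. With a negative result, she can read the traces as they stand and pursue any drug-dependent narrow peaks as cleavage.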